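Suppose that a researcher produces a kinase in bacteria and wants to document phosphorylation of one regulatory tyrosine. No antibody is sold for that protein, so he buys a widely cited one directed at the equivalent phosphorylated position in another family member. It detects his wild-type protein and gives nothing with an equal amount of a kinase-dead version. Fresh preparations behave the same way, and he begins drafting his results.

**Question 1. What do his data allow him to write?**

He can write that the protein autophosphorylates on tyrosine, which also shows that it reached an active fold. He should name the antibody, acknowledge that the position is unidentified, and cite any independent mapping separately. The dead enzyme is missing every autophosphorylation, so binding at the intended tyrosine and binding at other tyrosines predict the same blot. Repetition, citation counts and conserved sequence cannot separate these explanations. For instance, replacing DYRK1A Tyr321 with phenylalanine does not stop the phospho-HIPK2 (Tyr361) antibody from recognizing the bacterial protein, although the antibody has been used to report that very site.

**Question 2. Which experiment would test the position?**

He needs a mutant in which the target tyrosine is replaced by phenylalanine, since this removes the site while potentially sparing the others. He should express it under the same conditions as the wild-type and dead proteins and run all three together. He then compares candidate antibodies on this set, including a general phosphotyrosine antibody as a reference. To quantify, he takes the dead lane as background and divides each corrected phospho-signal by total recombinant protein. Lanes with almost no protein are left unscored because their ratios are unstable.

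**Question 3. How should he read the new lane?**

If it has a band, the antibody recognizes something besides the target, and the wild-type signal may overstate phosphorylation there. The target may still be phosphorylated, but wild type minus mutant does not measure it, because the two enzymes may differ in activity.

If the band is gone while other autophosphorylation remains, a site-specific claim is reasonable for this protein in this expression system. If all autophosphorylation is gone, he has learned no more than the dead enzyme told him, and he should locate the phosphate by tandem mass spectrometry.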